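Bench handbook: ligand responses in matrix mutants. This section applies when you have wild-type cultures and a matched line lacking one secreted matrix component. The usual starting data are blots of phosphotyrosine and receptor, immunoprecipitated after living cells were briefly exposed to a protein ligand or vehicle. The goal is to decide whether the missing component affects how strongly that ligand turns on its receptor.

1. Calculate R, phospho/total minus vehicle, to capture net phosphorylation.
2. Surface-biotinylate parallel dishes, because matrix loss may change the ligand-accessible pool at constant total, masking altered activation. Leave them unstimulated to avoid ligand-driven internalization.
3. Measure streptavidin-captured receptor over a stable surface control (S) and input receptor (T), to distinguish location from abundance.
4. Normalize all three to wild type and compute R × T/S within each replicate, to estimate activation per surface receptor.
5. Present R, S and this index together, since opposing changes can cancel.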